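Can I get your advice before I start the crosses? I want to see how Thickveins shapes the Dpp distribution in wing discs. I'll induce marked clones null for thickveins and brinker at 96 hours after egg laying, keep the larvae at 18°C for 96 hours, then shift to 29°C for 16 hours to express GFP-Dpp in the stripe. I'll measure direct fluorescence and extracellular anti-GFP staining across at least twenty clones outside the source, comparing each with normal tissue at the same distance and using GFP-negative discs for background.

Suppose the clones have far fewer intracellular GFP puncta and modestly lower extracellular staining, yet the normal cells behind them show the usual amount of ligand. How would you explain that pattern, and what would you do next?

Let's check the clock first. Development at 18°C runs at roughly half the 25°C rate, so with larvae kept cool from laying, we induce clones around the first moult and dissect in late third instar. That allows roughly five or six divisions to dilute inherited receptor. If the first 96 hours were at 25°C, they would pupariate before the shift, so we need 18°C from the start.

Next we compare clone width with gradient decay length, both very roughly 20 micrometres. If Thickveins carried Dpp, such a clone should cast a shadow. If it accounted for all clearance, we might instead see up to roughly 1.8 times the normal ligand behind it, and considerably less with sideways diffusion. Normal levels behind small clones therefore don't exclude a role in clearance.

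Could losing brinker mask a transport defect? It derepresses Dpp targets and could alter surface binding enough to contribute to a modest staining change. But it would have to supply a replacement route that restores normal delivery, which is unlikely, especially medially, where brinker is already largely off.

We would read the pattern as Thickveins driving much of the visible uptake and probably some surface binding, while being dispensable for passage across the clone. The remaining extracellular Dpp is plausibly moving between glypican binding sites. We should go ahead with the crosses, add brinker-only clones, and plot far-side signal against clone width. Then we can test dally dally-like clones, where we would expect reduced extracellular ligand and a shadow.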